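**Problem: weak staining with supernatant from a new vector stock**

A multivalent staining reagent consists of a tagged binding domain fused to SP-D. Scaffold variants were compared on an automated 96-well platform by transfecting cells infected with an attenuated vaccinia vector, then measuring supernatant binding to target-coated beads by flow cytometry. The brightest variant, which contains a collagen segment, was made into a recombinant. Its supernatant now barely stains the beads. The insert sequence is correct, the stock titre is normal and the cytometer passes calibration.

**Possible cause**

The fusion may be poorly expressed from the viral genome. Collagen-containing SP-D designs can perform well from plasmids in infected cells and then lose to a collagen-free design as recombinants, with no change of cassette or cell line. Bead staining depends on both reagent concentration and binding quality, so rerunning the plate screen or comparing equal amounts of protein will not predict the virus's output.

**Remedy**

1. Return to the panel and make sure it covers several collagen lengths, including zero, with and without a flexible linker between the coiled coil and binding domain. Preserve the N-terminal peptide and coiled coil for oligomerisation.
2. Make a recombinant of the best active collagen-free variant, even if its staining was middling. This is the most important step, since the next-brightest collagen variant may share the fault. Build any third, structurally distinct candidate at the same time.
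3. Sequence and titre the stocks. Infect production cells with the old and new recombinants in parallel, using equal multiplicity and the same collection time.
4. Stain beads with serial dilutions of each harvest and of retained screening supernatants. Record the dilution factor that reaches a fixed median fluorescence below saturation. Compare the ratios between variants for plasmid and viral expression.
5. Probe a reducing immunoblot of the supernatants for the common tag. A weak band points to yield. A normal band with poor staining points towards binding or assembly. Non-reducing gels cannot settle assembly, because they reveal only multimers held by disulfides.
6. Adopt the recombinant that repeatedly delivers the most staining activity per volume, after checking its replication against empty vector.

**Limits and prevention**

The mechanism is unknown, and the supporting evidence does not extend across strains, partners or collagen lengths. The comparison above tests your own case. Continue using the screen for shortlisting, but build a collagen-free candidate alongside the winner from the outset.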